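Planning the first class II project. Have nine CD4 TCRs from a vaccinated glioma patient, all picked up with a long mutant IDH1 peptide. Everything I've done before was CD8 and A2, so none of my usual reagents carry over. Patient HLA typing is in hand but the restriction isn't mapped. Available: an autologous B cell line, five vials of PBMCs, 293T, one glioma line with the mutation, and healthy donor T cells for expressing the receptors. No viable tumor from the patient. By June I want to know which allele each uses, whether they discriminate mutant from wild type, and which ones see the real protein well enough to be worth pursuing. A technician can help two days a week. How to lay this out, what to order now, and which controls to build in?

I'd map restriction first, titrate mutant against wild type second, and rank on processed antigen last, allowing about a month each after six weeks of setup. Assuming R132H, DR is the best bet, but keep DQ and DP open.

Order the nine TCRs now with murine constant regions, plus a published class II TCR and its peptide as a system control. Get the vaccine peptide, its wild type partner and overlapping 15-mers at 95% purity, along with full-length mutant and wild type IDH1 constructs, CIITA, and the patient's class II alpha and beta chains, including DRB3/4/5. Add azide-free blocking antibodies (L243 for DR, SPV-L3 for DQ, B7/21 for DP), anti-mouse TCR beta, and cytokine ELISAs. Have the technician bank the B cells and transduced donor CD4 cells, ideally with endogenous TCR knocked out. HLA type the glioma line immediately, and confirm that it retains the mutation, which cultures often lose.

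Map the locus by blocking pulsed B cells at a submaximal peptide dose, then the allele with 293T expressing single alpha/beta pairs. Titrate both peptides from 10 µM to 0.1 nM overnight, using 50,000 cells of each type, and read interferon gamma and IL-2. Include mock T cells, unpulsed targets and irrelevant peptide throughout.

For processing, express each full-length protein in the B cells, with a lysosome-targeted version as a positive control. Also feed mutant and wild type protein or 293T lysate to matched donor dendritic cells, since uptake by myeloid cells is probably the main route in glioma. Save the patient PBMCs for confirming finalists.

Test the glioma line with CIITA and, if needed, the restricting allele, checking surface class II. A negative there alone shouldn't eliminate a receptor, since the line may present too little of the epitope. If all nine miss it, raise its mutant IDH1 expression and compare with the B cell and dendritic cell results. Pursue the two or three that recognize processed mutant protein and spare wild type in two donors. If time runs short, drop the 15-mer mapping first.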